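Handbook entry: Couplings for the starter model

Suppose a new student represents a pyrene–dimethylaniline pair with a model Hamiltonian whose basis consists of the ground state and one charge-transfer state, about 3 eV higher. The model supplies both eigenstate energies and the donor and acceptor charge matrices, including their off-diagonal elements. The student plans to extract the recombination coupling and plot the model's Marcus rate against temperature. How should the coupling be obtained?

1. List the states before choosing a scheme. When charge-transfer states lie within a few tenths of an electronvolt of local excitations, two-state and multistate fragment charge difference (FCD) can give very different recombination couplings, even across a wide gap. Labs report mixed results on this, so such systems need their own comparison.

2. Note that this Hamiltonian contains exactly two states. Multistate FCD would diagonalize the same 2 × 2 charge matrix as two-state FCD, so the schemes are identical and a comparison would reveal nothing.

3. Subtract the acceptor charge matrix from the donor matrix to obtain Δq. Its eigenvectors define the neutral and charge-transfer states whose coupling you need.

4. Evaluate |V| = |E₂ − E₁||Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²]. This is the magnitude of the off-diagonal Hamiltonian element in that basis.

5. Square V, since the Marcus rate is proportional to |V|². Use this two-state value as it stands and make the temperature plot.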